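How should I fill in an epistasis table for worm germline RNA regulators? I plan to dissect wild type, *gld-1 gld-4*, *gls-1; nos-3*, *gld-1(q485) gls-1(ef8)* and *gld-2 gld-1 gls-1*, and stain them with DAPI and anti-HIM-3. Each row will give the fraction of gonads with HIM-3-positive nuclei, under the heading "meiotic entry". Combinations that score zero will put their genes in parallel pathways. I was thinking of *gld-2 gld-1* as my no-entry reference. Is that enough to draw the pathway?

Change the scoring before you draw any arrows. Germ cells in *gld-1(q485) gls-1(ef8)* enter meiosis with no detectable HIM-3 staining. That row would read zero although essentially all of its germ lines enter, and you would build a pathway on a block that does not exist. Missing HIM-3 may be just as uninformative in your triple mutant, which carries both mutations.

1. Replace your negative reference with *gld-3 nos-3*, which shows no entry by DAPI, and confirm that it lacks marker staining. About two thirds of *gld-2 gld-1* germ lines enter meiosis, so that strain cannot serve.
2. Raise all strains at 20°C and dissect them 24 hours after mid-L4.
3. Stain with DAPI, monoclonal anti-REC-8 at 1:20 and an antibody specific for phosphorylated SUN-1 (pSUN-1) at 1:1000. Use anti-HIM-3 at 1:200, and anti-GLH-2 at 1:200 to show penetration, splitting samples if you run short of channels. Apply secondaries at 1:500, and adjust dilutions to suit your stocks.
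4. Follow each gonad from the distal end, looking for the point where nucleoplasmic REC-8 declines and crescent-shaped nuclei begin. REC-8 does not have to disappear.
5. In the two strains carrying both *gld-1* and *gls-1*, record entry when a zone of pSUN-1-positive nuclei goes with that transition. Ignore solitary positives. The usual HIM-3 stain works for wild type, *gld-1 gld-4* and *gls-1; nos-3*.
6. Record a block only where nucleoplasmic REC-8 persists from end to end and both meiotic morphology and marker staining are absent.
7. If a gonad has reduced REC-8 and crescents but neither HIM-3 nor pSUN-1, check its penetration control, leave it undecided and try another marker.

Give the table separate columns for entered, blocked and undecided gonads, and name the markers used in each row. Put HIM-3 staining in a column of its own, and infer the genetic interactions from the entry and block counts.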